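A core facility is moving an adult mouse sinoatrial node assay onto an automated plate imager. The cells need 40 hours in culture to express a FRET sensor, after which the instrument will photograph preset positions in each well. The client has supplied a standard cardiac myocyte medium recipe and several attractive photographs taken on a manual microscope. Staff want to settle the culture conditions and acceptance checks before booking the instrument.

**1. Which contraction suppressor should go in the wells?**

Choose 20 µM (S)-nitro-blebbistatin, which preserves both cell length and the proportion of spindle-shaped cells. In the customary 10 mM butanedione monoxime (BDM), expect shortening and rounding by 40 hours, much as with no suppressor. A person can hunt down the few cells that still look fresh, but an automated imager takes whatever lies at its coordinates. Ordinary blebbistatin at about 6.5 µM preserves length, although it loses a few spindles and its autofluorescence interferes with FRET.

**2. How should the plates be prepared?**

Seed the cells on laminin in medium with the drug and 10% serum. After four hours at 37°C, replace this with serum-free medium containing the drug and sensor vector. Wash out the drug before functional readings.

**3. What should the facility check before accepting the assay?**

The evidence is limited and laboratories report mixed results, so staff should test the choice on their own plates. They should divide each isolation among the three drugs and unsupplemented medium, then capture wide, randomly placed fields at 0 and 40 hours.

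Spindle percentage is 100 × elongated cells / all cells. The software must keep rounded cells in that denominator, or deteriorating wells will pass. It should also log cells per field to reveal detachment and measure midline length, with a note of whether rounded cells were included. Both shape measures matter because spindles can become scarce while staying long.

About three pilot isolations will give estimates of decline and variability for sizing a test to detect a decrease in BDM. Plots should have both axes starting at zero.

Finally, staff should compare fresh and cultured cells for firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4, adding isoproterenol dose responses if transgenic cAMP reporter mice are available.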